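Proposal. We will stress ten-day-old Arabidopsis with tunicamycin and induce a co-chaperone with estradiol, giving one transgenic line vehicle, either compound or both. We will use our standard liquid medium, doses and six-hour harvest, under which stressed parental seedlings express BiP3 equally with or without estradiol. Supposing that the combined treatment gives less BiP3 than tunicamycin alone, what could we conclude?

Review. Protein and inducer always arrive together in this design, so any action of the chemical on the readout would be assigned to the construct. That is a real hazard when the metabolite MEcPP drives the unfolded protein response. There, estradiol can reduce BiP3 in plants without an estradiol-inducible construct, and stressed parents given estradiol matter more than unstressed baselines.

For that explanation to work, however, estradiol must move the marker in the stressed parent. Under your stress, doses and timing, it does not, so the single-line design is reasonable.

Keep your four groups, confirm protein induction as usual, and test the tunicamycin × estradiol interaction on log2 expression. A smaller rise in BiP3 would support the conclusion that inducing the construct dampens this marker's response in your line.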